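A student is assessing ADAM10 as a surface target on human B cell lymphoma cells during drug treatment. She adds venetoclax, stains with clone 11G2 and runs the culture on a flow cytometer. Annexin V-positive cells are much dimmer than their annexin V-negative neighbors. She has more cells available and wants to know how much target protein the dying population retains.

**Question 1. Does dim staining establish that the target is gone?**

It does not. On apoptotic T cells, 11G2 binding can nearly disappear although ADAM10-dependent shedding goes up. Exposed phosphatidylserine probably brings the disintegrin domain too close to the membrane for the antibody to bind. Her annexin-positive lymphoma cells display the same lipid and need checking. Titration, isotype subtraction and calibration cannot reveal a concealed epitope.

**Question 2. How should she measure what remains?**

Above all, she needs a measurement independent of that epitope.

1. She sorts intact annexin-positive and annexin-negative cells and confirms caspase status in aliquots.
2. She labels equal numbers on ice with membrane-impermeant biotin, quenches, lyses and captures with streptavidin. She immunoblots mature ADAM10 under denaturing conditions, with no-biotin and cytosolic-protein controls.
3. She validates another extracellular antibody or tag against that blot and knockout cells.
4. She stains cold, unfixed cells with this reagent, fixable viability dye and annexin V in calcium-containing buffer, running 11G2 alongside. One tube omits annexin to reveal interference. She then fixes, permeabilizes and stains active caspase-3.
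5. Using dye-excluding cells, she computes R = (apoptotic signal − apoptotic background) / (live signal − live background) for each reagent.

**Question 3. How should she interpret and check the outcome?**

An 11G2 ratio well below the independent ratio points to masking. Similar declines point to true surface loss.

To examine cleavage, she includes 10 µM marimastat or GM6001 from 40 minutes before venetoclax onward. Rescued staining suggests shedding. To examine internalization, she images tagged or prelabeled ADAM10, since surface staining afterward cannot exclude uptake. If her cells express CD43, its release with and without GI254023X tests activity, though not quantity.

Masking is inferred from inhibitor work and simplified simulations, so she cannot presume that abundance stays constant. Nor is dimming a validated activation readout, because 11G2 also binds open ADAM10.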